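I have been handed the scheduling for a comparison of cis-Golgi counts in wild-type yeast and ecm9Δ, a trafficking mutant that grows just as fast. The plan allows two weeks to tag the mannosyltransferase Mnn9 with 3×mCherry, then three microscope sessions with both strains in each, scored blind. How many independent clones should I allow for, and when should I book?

Day-to-day microscope drift is the usual concern, but both strains share every session.

The timetable does assume that a label tolerated in one background will be tolerated in another. An attachment can interfere with a protein in ways that emerge only alongside a second change. A tag on one mutant yeast cell-cycle protein reportedly turns its relief of a mitotic defect into aggravation, for unknown reasons.

Here the tag probably weakens Mnn9 beyond what ecm9Δ can stand, so booking day could arrive with no clones. Mnn9 also happens to be depleted from this mutant's Golgi. More replicates could just give me a more precise undercount.

The marker has to be settled first. Normal growth protects neither Mnn9 nor Anp1 from these problems, so I will use Yol107w-3×EGFP, which lies outside their pathway and works as a fusion in ecm9Δ. I will aim for three clones per strain, with SEC7 tagged as a transformation control. One pilot session will test overlap with Anp1 in the wild type, and I will book the rest once that passes.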